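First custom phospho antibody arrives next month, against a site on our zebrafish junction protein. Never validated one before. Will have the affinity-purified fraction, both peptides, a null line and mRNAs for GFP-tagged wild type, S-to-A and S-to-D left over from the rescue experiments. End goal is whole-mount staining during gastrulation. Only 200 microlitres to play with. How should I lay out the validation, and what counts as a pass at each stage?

I'd go from peptides to westerns to embryos, budgeting roughly 10, 40 and 100 microlitres and keeping the rest in reserve. Aliquot on arrival.

First, dot blot both peptides from 100 ng down to 0.1 ng, with antibody at 1:1000. A reasonable pass is at least 25-fold preference for the phosphopeptide. If it fails, deplete against immobilized unmodified peptide.

Next, inject the mRNAs at your rescue doses, deyolk gastrulae with phosphatase inhibitors and blot GFP immunoprecipitates, blocking in BSA. Pass means a wild-type band that disappears with lambda phosphatase and is absent from S-to-A, with comparable GFP. S-to-D may or may not bind, and neither is a failure. If it does, try it as a positive control for staining, since phosphatases cannot erase its epitope. It shows detection, not phosphorylation.

Then stain whole mounts at 1:100, 1:300 and 1:1000 in 100 microlitre volumes. Start with 4% PFA for two hours, and try 2% TCA if that fails. Pass means endogenous signal that is absent in nulls, restored by wild type but not S-to-A, removed by phosphatase and competed only by phosphopeptide, across three clutches. It may occupy only part of the GFP pattern, and could miss the junctions if the phosphorylated form is a brief pool elsewhere. So before failing it for blank junctions, score the cell interior separately and try enriching that pool, for example with calyculin A, treating the negatives identically.

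Watch for maternal protein, which can make zygotic nulls positive during gastrulation. Use maternal-zygotic embryos if possible, or test specificity later, once it has gone. Injecting one blastomere at the eight-cell stage gives you expressing cells and their controls in the same embryo.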